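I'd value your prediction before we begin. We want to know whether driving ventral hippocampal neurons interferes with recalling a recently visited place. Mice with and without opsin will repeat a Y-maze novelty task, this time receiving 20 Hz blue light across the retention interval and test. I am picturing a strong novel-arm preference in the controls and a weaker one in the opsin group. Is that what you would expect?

Expect the controls themselves to score around 50%. Opsin-free mice show no preference in a repeat session lit this way, so there is nothing for stimulation to reduce. That is probably the light's doing, though retesting is an outside possibility. Good control scores with sample-phase light are no guide here.

Pilot tethered, opsin-free mice with your schedule and maze history, half with the laser on and half with it off. Proceed only if the lit half is clearly above chance, and calculate power from that margin. Otherwise, redesign.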